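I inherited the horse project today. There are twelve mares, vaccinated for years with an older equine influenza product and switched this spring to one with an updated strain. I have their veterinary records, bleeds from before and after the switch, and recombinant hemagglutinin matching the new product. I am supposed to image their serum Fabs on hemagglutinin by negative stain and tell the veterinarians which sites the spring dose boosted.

Those records should decide my antigens. The new dose could recall cells through avidity even if their individual Fabs bind it too loosely to survive my column. Such Fabs might stay on the old product's hemagglutinin, so I'll order that too.

Each mare then needs four separate maps, covering both bleeds on both proteins. I'll compare dates within each protein and count increases on either. The evidence for this is slight and comes from humans, so I'll check any gain unique to the old protein by competition with the paired sera.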